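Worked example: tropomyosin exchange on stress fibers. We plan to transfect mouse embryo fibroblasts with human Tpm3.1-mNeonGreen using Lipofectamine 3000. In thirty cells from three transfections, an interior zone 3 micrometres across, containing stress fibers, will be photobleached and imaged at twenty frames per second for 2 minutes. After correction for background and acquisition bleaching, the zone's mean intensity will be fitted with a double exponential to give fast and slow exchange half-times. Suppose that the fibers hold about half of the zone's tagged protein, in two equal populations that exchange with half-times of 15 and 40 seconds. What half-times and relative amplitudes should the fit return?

The fit should return a fast half-time well under a second and a slow one of roughly 25 seconds, with about equal amplitudes. It will not recover 15 and 40 seconds. We must account for the half of the tagged protein that is off the fibers and returns by diffusion. At roughly 5 to 10 square micrometres per second, it refills this zone within a few tenths of a second, which our imaging can capture. Diffusion therefore takes the fast term, while both fiber populations merge into the slow term. To measure exchange, we should subtract neighbouring cytoplasmic recovery or omit the first two seconds, although half-times this close will remain difficult to separate.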